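Dear colleague,

Have you noticed how much can vanish in a division? When drugs trap topoisomerases on cut DNA, the half-maximal dose is defined against each enzyme's own plateau. A resistant enzyme whose breakage has almost disappeared can therefore give a perfectly ordinary midpoint.

The reverse happens with some inhibitors of the kinase AKT. Over many hours they can deplete the protein itself, though nobody knows why, and so inflate the phosphorylated-to-total ratio. Both calculations lean on something that is itself moving. That brings me to your plan.

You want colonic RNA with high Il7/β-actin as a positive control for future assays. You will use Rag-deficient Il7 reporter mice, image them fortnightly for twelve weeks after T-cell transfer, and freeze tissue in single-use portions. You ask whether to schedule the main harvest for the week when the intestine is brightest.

Your schedule uses a total to find the peak of a ratio. Light depends on how much epithelium there is, and T cells reduce it over about eight to twelve weeks. That epithelium also supplies much of the actin, which falls with it, rather like the enzyme's plateau. The brightest week may thus give you the weaker control.

After reconstitution, a dimmer gut can have higher Il7/β-actin. Unlike the inflation of the AKT ratio, this probably reflects a real gain per cell, as T cells consume IL-7 and ease its repression of its own gene. Other labs' experience is mixed, so run a pilot first. Collect a few treated mice and matched controls before transfer and at eight and twelve weeks, measuring light, crypt height and qPCR in each. Book the main harvest for the time when the measured Il7/β-actin is highest.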